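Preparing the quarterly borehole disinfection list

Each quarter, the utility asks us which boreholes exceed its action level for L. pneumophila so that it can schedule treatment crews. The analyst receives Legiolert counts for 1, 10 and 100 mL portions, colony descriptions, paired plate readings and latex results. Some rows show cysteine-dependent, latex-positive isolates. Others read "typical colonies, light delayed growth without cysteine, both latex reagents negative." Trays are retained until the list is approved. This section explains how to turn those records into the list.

1. Keep the light-growth, latex-negative rows in consideration, marked "presumptive L. pneumophila, identification pending." This step matters most. Some environmental L. pneumophila fail both conventional tests together, and entering zero could remove a contaminated borehole from the list. Repeat subculture cannot decide the matter, because the growth can persist.

2. Test retained well fluid by mip qPCR, which saves days over isolation. Spin 1 mL for two minutes at 13,000 × g, take up the pellet in 200 µL of water, and hold it at 95°C for ten minutes. Each 10 µL reaction receives 1 µL.

3. Use duplicate MALDI-MS as an alternative or to resolve conflicts, testing a colony or a washed, extracted pellet. Require at least one score above 2.00. "No identification" excludes nothing.

4. Accept identification by either method as confirmation. Note atypical findings, and include cysteine dependence results where prescribed. Enter mip-positive, srkA-negative samples as non-serogroup 1, since srkA marks serogroup 1.

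5. When a well does not confirm, test other positive wells and positive trays at other volumes, because competing organisms may obscure the target. Remove a count as false only if these fail too, preferably with a cross-reactor such as Stenotrophomonas maltophilia identified.

6. List boreholes whose confirmed, volume-corrected counts exceed the action level. Seek agreement between qPCR and MALDI-MS for these, since treatment depends on the answer and qPCR alone does not establish viability. Include latex positives in this check, because serogroup 1 reactions can be false.

7. Show unresolved exceedances as presumptive, so the utility does not mistake them for clear results. Retain that status if species testing is unavailable.

8. Log how the atypical isolates resolve. The pattern is known from limited groundwater evidence, possibly involving one strain, so it neither proves identity nor supports a fixed correction to counts.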